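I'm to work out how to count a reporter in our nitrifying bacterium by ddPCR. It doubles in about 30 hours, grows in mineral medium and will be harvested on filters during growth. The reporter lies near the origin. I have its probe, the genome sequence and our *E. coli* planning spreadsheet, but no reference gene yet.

That spreadsheet would assume another organism's replication speed, and inherited numbers make unfamiliar systems look familiar. Expectations from human serum similarly overstate one transporter's share of cholesterol export into mouse serum, possibly because mice have less of its preferred acceptor.

If our forks are slow, unfinished chromosomes will inflate the reporter against distant genes, and I'll invent extra insertions. That's only a suspicion here, but in another bacterium, doubling every 44 hours, one origin-proximal copy can read 1.3–1.7 against the terminus.

So I'll choose a single-copy reference within 10 kb, outside the homology arms and absent from the vector. Stage-matched wild type will supply the native-site/neighbor baseline, and its neighbor/terminus ratio should show how much position matters.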